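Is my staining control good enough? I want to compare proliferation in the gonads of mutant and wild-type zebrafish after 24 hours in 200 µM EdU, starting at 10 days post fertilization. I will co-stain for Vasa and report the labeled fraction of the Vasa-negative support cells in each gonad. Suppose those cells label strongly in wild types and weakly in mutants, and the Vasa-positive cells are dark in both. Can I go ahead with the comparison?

Labeled soma is the usual proof that EdU worked, and its flaw is that it cannot vouch for other cell types. In larval zebrafish gonads, multiplying germ cells can stay unlabeled beside bright somatic cells. Results differ between labs, so anyone scoring germ cells should first check that theirs label while counts are rising.

You, however, are scoring the somatic cells, for which EdU remains suitable, and your wild types show that they label. Draw no conclusion from the dark germ cells, and compare the somatic fractions as planned.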